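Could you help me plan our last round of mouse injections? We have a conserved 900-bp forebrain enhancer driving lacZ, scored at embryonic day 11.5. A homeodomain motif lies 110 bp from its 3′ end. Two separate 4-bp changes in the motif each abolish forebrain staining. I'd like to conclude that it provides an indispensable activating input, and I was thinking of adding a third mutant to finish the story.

Give priority to removing that end of the enhancer. A third substitution could repeat a problem shared by the first two: a damaged local complex may inactivate an enhancer that could function without the region altogether.

1. Build truncations lacking about 150 and 220 bp. Two endpoints help because the deeper cut may lose other inputs. Avoid excising only the motif, which could be another local disruption.

2. Inject these alongside wild type and two substitutions that destroy the motif while preserving length. Your existing pair should serve. Record stained embryos over total transgenics, plus distribution and intensity in each tissue.

3. Read the results together. Loss with both designs supports activating input, although truncation takes neighbors too. Silent substitutions with an active truncation mean that the remainder works without this input. Should the substitutions prove active on repetition, loss with truncation alone implicates other removed sequence. If neither design lowers expression, look for redundant sites and retest the substitution in an active fragment lacking them.

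4. If only the substitutions are silent, invert about 70 bp around the motif in both mutant and wild-type backgrounds. Repeat with different breakpoints, since new junctions can have effects. Rescue supports context-dependent disruption, provided the unmutated inversion works. If this really is your last round, build these now.

5. Before deciding against an activator, especially if inversion gives no rescue, alter the adjacent sites individually and in combination with your original mutation. Elevated or restored staining suggests a repressor, whose removal could have masked the activator's loss in the truncation.

The evidence for inversion rescue is narrow and its mechanism is inferred, so rely on your own side-by-side comparisons. Also keep your conclusion to the reporter. A shortened enhancer can work well beside a promoter yet largely fail to activate a distant gene, and testing that requires editing the native locus.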